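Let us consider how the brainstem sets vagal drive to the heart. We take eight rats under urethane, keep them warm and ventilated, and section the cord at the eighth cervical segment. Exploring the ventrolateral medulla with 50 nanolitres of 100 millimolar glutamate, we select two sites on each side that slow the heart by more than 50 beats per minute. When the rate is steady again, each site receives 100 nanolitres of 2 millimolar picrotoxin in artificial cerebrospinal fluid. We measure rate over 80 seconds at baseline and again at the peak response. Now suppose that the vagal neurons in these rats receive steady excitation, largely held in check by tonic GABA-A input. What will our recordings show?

We expect the heart to slow. Picrotoxin blocks the GABA-A chloride channel, so the excitation that was being held in check can now drive the vagal neurons, releasing more acetylcholine at the sinoatrial node.

We might worry that the drug will also reach the neighbouring neurons that control sympathetic outflow. A volume of 100 nanolitres spreads over roughly several hundred micrometres, so it may well do so. In an intact rat, this could speed the heart and mask the slowing, or alter blood pressure and provoke a reflex. For either to happen, however, the signal must descend to the sympathetic preganglionic neurons, which lie in the thoracic and upper lumbar cord, below our section. The vagus leaves directly from the medulla and remains intact.

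Our recordings will therefore show a clear bradycardia, probably developing within minutes and fading gradually as the drug clears. Mean rate over the 80 seconds at peak response will lie well below baseline, reflecting the vagal drive that tonic inhibition had been restraining.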